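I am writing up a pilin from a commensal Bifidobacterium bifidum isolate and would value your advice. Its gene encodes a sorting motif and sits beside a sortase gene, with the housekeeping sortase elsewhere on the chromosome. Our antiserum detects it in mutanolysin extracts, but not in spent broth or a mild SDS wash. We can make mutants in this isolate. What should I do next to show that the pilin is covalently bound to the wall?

The natural next move is to add a salt wash and treat another empty lane as proof. Yet a pilin can withstand both washes, stay out of the broth and emerge on wall digestion with no sortase present. That establishes only tight association.

Put your effort into deleting every sortase, since the pilus enzyme may remain active in a housekeeping knockout. Alternatively, mutate the pilin's motif. Include a pilin deletion to test your antiserum.

Collect broth from the parent and mutants. Split the cells among buffer, 0.5% SDS (25 °C for 90 minutes), 1 M LiCl (42 °C for one hour), and mutanolysin in 0.5 M sucrose with protease inhibitors. Normalize lanes by optical density times culture volume, and check that the washes extract a known non-covalent binder.

Increased pilin in the mutant's broth or washes supports sortase-dependent or motif-dependent anchoring, even if plenty stays behind. An unchanged pattern leaves the question open, so try boiling purified walls in SDS to test retention. Showing the bond itself requires chemical analysis, such as identifying the wall-linked peptide by mass spectrometry.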